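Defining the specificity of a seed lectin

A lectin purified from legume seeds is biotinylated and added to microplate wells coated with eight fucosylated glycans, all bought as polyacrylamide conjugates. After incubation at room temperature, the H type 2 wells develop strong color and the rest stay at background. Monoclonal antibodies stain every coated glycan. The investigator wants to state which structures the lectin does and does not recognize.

The seven blanks are unresolved, because a glycan can bind on one carrier and fail on another. Spacer, core sugars, density and adsorption all vary, and antibody staining does not show that the lectin can reach its target.

Obtain every candidate on both polyacrylamide and human serum albumin, recording structure, spacer and loading. Coat them side by side at about 10 µg/ml, including both glycan-free carriers. Verify coating and titrate the lectin at room temperature and 4°C, where weak binding may emerge. Subtract the matching carrier's signal and compare glycans only within a carrier.

Check the pattern against phenotyped secretor and nonsecretor saliva. Confirm positives by preincubation with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

A reproducible, specific signal on either carrier counts as binding, reported with carrier and temperature. Reserve "no detectable binding" for glycans that fail on both carriers at both temperatures, with working controls and no contradiction from saliva. Direct evidence for carrier dependence is sparse, so only the paired test shows whether it affects this lectin.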